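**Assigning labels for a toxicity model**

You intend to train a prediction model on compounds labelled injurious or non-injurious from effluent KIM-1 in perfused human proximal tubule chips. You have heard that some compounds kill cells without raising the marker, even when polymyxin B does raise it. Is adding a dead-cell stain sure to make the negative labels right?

Add the stain at every dose, in the chips sampled for KIM-1, but do not treat it as a guarantee. Counting is workable, though it has not been shown to beat KIM-1 at matched doses of benzalkonium, a known example of the mismatch. Detached cells escape staining, so compare total nuclei with vehicle as well as counting dead cells. Neither readout proves that the compound arrived, so analyse inlet medium and effluent by LC–MS/MS. Train on a "no detectable injury" label only where marker and counts are negative and exposure is confirmed.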